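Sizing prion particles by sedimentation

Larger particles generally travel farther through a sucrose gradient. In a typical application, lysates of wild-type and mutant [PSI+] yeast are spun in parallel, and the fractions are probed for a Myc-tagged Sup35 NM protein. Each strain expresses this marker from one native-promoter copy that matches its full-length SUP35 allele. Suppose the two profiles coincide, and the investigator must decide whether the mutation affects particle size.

Declaring the mutation neutral could be a false negative. Co-expressed NM can erase a real size difference, even when copy number, promoter and mutation are all matched. First compare strains lacking the fragment, at equal Sup35 levels, on semi-denaturing agarose gels probed for Sup35 itself. If the gradients require a tag, use matching full-length protein, after showing side by side that it preserves the direction and approximate size of any untagged difference. Masking is documented only narrowly, so the profiles may truly coincide. The fragment-free comparison settles the matter.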